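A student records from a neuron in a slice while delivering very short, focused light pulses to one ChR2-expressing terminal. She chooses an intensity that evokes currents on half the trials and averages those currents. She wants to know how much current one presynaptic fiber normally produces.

**Why might her average mislead?** Release near optical threshold need not be all-or-none. Successes can be late, irregularly timed and miniature-sized, at under half the unitary amplitude.

**What should she measure instead?** She should increase pulse energy stepwise and average successes where their amplitude and failure rate first plateau with tight timing. Findings vary between laboratories, so each terminal's curve is her check.

**How does she keep to one fiber?** She keeps the spot small and confirms, at working energy, that moving it about one diameter eliminates responses.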